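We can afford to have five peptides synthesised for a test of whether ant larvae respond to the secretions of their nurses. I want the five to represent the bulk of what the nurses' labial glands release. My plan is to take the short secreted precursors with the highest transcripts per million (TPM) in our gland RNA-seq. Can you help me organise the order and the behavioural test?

Check the shortlist before paying, because your test depends on nurses actually releasing these peptides. A gene can earn high TPM from deep coverage of a long 3′ untranslated region (UTR) while its peptide is scarce. This is documented in two venom genes of one ant, with no estimate of its frequency in other glands.

Inspect each contender's reads and boundaries, then divide mean UTR depth by mean coding depth. Use well-expressed transcripts of matching total and UTR length from that library as controls. Keep TPM where coverage is uniform, and address library bias if the controls lean too.

For an excess peculiar to one gene, exclude mapping mistakes and rerank everything by aligned coding bases divided by coding length. Keep both lists, as the new one may choose no better. Examine disputed peptides in nurse secretion by mass spectrometry, with a calibrated, targeted assay before abandoning a favourite.

Then order the five best supported, and offer them to larvae alongside a solvent control and whole secretion.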